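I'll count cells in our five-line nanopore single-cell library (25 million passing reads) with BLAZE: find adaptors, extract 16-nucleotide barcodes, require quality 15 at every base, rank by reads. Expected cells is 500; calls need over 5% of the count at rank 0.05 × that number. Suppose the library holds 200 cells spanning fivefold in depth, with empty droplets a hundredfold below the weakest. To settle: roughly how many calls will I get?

Could guessing 500 pull the count away from the true 200? The guess only selects the reference rank, 0.05 × 500 = 25, which falls among real cells. If the weakest cell has W reads after filtering, rank 25 has between W and 5W, so the cutoff lies between 0.05W and 0.25W. Every cell clears it, while empty droplets, at about 0.01W, fall well below. Guessing 200 would select rank 10 and put the cutoff in the same gap. The quality filter trims counts roughly proportionally and keeps most erroneous barcodes rare. I should get about 200 calls.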